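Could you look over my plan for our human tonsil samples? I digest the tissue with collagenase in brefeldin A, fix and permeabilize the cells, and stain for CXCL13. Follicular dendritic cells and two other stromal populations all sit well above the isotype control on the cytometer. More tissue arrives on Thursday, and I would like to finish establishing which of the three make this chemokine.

Add a surface-only stain on Thursday. After permeabilization, your antibody also detects CXCL13 picked up from neighbors. Brefeldin A leaves that protein in place, and the isotype cannot expose it because the staining is specific.

Stain half of each sample intact and cold, then fix and permeabilize it. Stain the other half after permeabilization, matching antibody concentration and settings. Subtract each half's own background from its medians, then take total minus surface as approximate internal signal. Sort all three populations for qPCR, and name as producers those whose internal protein and transcript agree.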